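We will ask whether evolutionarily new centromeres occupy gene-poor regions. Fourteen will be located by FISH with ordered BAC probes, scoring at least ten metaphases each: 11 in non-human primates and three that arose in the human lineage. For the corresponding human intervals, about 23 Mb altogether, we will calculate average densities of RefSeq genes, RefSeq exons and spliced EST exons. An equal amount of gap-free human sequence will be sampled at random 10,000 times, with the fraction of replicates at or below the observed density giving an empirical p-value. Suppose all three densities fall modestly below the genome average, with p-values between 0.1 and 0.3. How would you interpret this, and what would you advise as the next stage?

If your conclusion proved wrong despite clean FISH, I would look first at the intervals being averaged. They span about 1.6 Mb each, so a centromere could have arisen in a gene desert of a few hundred kilobases whose neighbours raise the density. A few long, gene-rich intervals could likewise mask several empty ones. Neither metaphase scoring nor resampling would reveal this, and it is plausible enough to limit your conclusion to the scale measured.

The three human centromeres could pull density downward through satellite accumulated after they formed. However, you have no significant depletion for that bias to explain, and removing it would probably move the result closer to the genome average.

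I would report modestly lower densities that are compatible with random placement, without claiming that a preference has been excluded. The three measures largely count the same genes, so their agreement adds little evidence. Next, narrow the intervals where possible and test a separate, predefined question: do these sites fall in or beside unusually long gene-free stretches? Compare each site with contiguous, length-matched random intervals, and show the results with and without the three human sites, whose ancestral state is better represented by an outgroup.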